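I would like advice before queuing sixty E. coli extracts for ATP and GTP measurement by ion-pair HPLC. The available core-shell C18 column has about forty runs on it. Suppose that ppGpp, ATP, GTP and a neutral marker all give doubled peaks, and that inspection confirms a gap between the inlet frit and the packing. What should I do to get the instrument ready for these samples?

Doubled peaks arise when a void sends parts of each injection along unequal paths, which affects every compound. There is also a reversible splitting of ppGpp, seen on some core-shell C18 packing after 30–50 ion-pair runs of E. coli extract, which an EDTA wash corrects. Your run count fits that, but your neutral marker splits too, and the gap is confirmed. No wash can rebuild a packed bed. Replace the column, equilibrate the new one, check that the marker and standards give single peaks, and then start your queue.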